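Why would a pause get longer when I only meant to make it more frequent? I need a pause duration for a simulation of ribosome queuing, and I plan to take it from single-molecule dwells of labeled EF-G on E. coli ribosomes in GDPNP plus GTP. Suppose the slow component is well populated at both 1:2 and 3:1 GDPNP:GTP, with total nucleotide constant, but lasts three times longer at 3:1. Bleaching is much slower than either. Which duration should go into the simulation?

Raising the analog's share can make EF-G stalls several times longer as well as more common, because escape depends on the free nucleotide mix while the factor stays bound. The likely explanation is that GDPNP slowly leaves and GTP enters and is hydrolyzed.

Rule out a fitting artifact by fixing the normal-release components from a GTP-only control and comparing shared and separate stall lifetimes. If the shift survives, a single duration would misstate queuing at other mixtures. Give each simulated mixture its own measured lifetime, and report both nucleotide concentrations beside it.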